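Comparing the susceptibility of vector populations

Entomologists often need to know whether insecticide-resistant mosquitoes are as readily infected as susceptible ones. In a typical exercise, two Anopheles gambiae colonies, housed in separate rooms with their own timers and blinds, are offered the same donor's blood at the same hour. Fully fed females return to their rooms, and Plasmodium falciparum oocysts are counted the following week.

Both colonies need the same light exposure, or a room difference may pass for a difference in susceptibility. In the related Anopheles coluzzii, darkness surrounding the meal increases oocyst prevalence and intensity, and neither synchronised feeding nor similar engorgement removes this effect. Keep all cups dark for three hours before the meal, foil-covered during it, and enclosed for about 18 hours after it, then restore the normal cycle. Support comes from one laboratory, so confirm the effect in gambiae by repeatedly dividing a single cohort between dark and lit cups.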